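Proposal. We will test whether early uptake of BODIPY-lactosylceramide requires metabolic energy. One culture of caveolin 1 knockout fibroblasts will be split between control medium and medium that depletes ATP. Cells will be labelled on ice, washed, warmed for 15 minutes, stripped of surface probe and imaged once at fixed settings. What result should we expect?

Review. Photobleaching is the customary objection, but a single exposure at fixed settings treats both groups equally.

I paused longer over the brief labelling, since a mild test can conceal the loss of something needed only under heavy demand. Fibroblasts without caveolae can resemble wild type at 15 minutes, yet send lipid to lysosomes after 3 hours with 5 µM probe and a 1-hour chase. Reports are mixed, and anyone comparing genotypes should verify this locally.

For that trap to operate, however, the groups must differ in their caveolae. Both of yours come from one knockout culture, so there is no such difference to conceal. You are testing the routes that remain, which already work within minutes. Endocytosis consumes energy, so expect much less internal fluorescence after ATP depletion. Keep the cold pulse and the 15-minute warming as proposed.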